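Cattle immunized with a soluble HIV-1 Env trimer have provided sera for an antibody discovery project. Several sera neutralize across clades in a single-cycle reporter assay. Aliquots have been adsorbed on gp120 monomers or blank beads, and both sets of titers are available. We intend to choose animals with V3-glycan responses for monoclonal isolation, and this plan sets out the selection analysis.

Eligibility: No animal will be dropped because its serum stayed active after adsorption. In human infection, monomers can fail to deplete around half of broad N332-dependent responses. A similar failure here would cost us the very animals we want.

Primary endpoint: Each broad serum will be titrated on an existing panel of single and double N332-supersite glycan knockouts. The double mutants allow for antibodies that switch to neighboring glycans. We will calculate parental ID50 divided by mutant ID50 and seek losses in a minimum of four backgrounds, preferably across clades.

Supporting endpoints: A blank-bead to gp120-bead ID50 ratio above two will be scored as depletion. Mutants at positions 160, 166, 169 and 171 will assess any apex contribution.

Selection: Animals will be ranked by median knockout loss and the proportion of viruses affected. Poor depletion will not lower their rank. The isolated antibodies will provide final proof of the epitope, since mutations can also change Env conformation.

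Uncertainty: The human evidence is inconsistent and may not extend to vaccinated cattle. We will plot depletion against knockout loss to see whether it does.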